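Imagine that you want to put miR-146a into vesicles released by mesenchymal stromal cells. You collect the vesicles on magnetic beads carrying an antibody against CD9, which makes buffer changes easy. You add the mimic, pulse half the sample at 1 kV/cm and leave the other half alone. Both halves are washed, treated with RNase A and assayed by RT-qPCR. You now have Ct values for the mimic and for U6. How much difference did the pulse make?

Think about everything that went into the extraction tube. The beads went in too, carrying adsorbed duplex RNA that escaped your cleanup. Call that B, and call the loaded cargo L. Your pulsed-to-unpulsed ratio is about (L + B)/B. If B is ten times L, perfectly real loading gives you just 1.1.

Could you scrub harder? Extra RNase achieves little, and extra washes cost you vesicles. You need to occupy the surface first. So add poly(A) carrier at 25 µg/mL, wait five minutes at room temperature, and only then add your mimic, with the carrier still present. You have made B smaller without improving uptake itself.

Now you can see L well enough to work on it. Try 3 kV/cm alongside zero and the customary 1 kV/cm, because the stronger field can load more. Across a 0.2 cm gap, that means 600 volts.

Those numbers have not been established across cell types, beads or cargoes. In your own hands, ask whether the carrier reduces the unpulsed signal and whether enrichment then climbs with field.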